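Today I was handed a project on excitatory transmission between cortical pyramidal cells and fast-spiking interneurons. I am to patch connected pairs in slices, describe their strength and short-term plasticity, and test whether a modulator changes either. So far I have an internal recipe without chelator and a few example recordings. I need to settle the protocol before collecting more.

My before-and-after comparison only works if recording leaves the synapse unchanged, and omitting chelator does not guarantee that. At rat layer 5A connections, presynaptic dialysis appears to push release upward. EPSPs grow nearly twofold over 20–30 minutes while failures and paired-pulse ratio drop, which could hide an inhibitory drug effect. Yet the layer 2/3 counterpart is stable, so I cannot borrow a time course or mechanism. Those expectations also come from somatosensory slices at room temperature with gluconate internal, so I need my own measurements.

I will write down when I break into each cell, remembering that hunting for partners uses up the early window. For every connection type and age, I will run about 50 untreated minutes with spike pairs every 7–10 seconds.

To find the plateau, I will bin amplitudes by five sweeps and normalise to the closing ten minutes. Within pairs, I will compare early and late failure fractions and mean EPSP2 divided by mean EPSP1. Initially unreliable connections will show lost failures best.

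Those measures only suggest a source, because postsynaptic changes can shift them too. The direct test is to hold an interneuron for at least 45 minutes and bring in a fresh connected pyramidal cell, then separately retain the pyramidal cell and swap the interneuron. Whichever newcomer restarts the drift is probably responsible. In layer 5A, I expect the pyramidal cell, making postsynaptic spermine an unlikely remedy. The evidence is slim, though, and the responsible factor is unknown.

I will schedule treatment from that cell's break-in. For layer 5A, this means 30 minutes of dialysis followed by 50–100 demonstrably flat baseline sweeps. An access resistance change exceeding 15% disqualifies the recording.

Finally, I will report early and plateau values separately, match dialysis times between groups, and check that differences hold in both windows. The early values are probably closer to the undisturbed synapse.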